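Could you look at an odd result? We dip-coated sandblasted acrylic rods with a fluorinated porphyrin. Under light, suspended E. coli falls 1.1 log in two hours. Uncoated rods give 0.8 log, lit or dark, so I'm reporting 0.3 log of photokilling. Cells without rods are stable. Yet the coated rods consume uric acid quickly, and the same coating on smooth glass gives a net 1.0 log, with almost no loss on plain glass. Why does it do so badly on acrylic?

It probably isn't doing badly. I think the subtraction is hiding most of your photokilling. The uncoated rods remove 0.8 log regardless of light, while cells alone are stable, which strongly suggests adhesion to the rough acrylic. Subtracting that assumes the coated rods capture just as many cells, but a fluorinated coating can fill the texture or trap air and reduce attachment. If they capture few, your photokilling is close to the full 1.1 log, much like glass, where the blank hardly mattered.

I would hold off reporting 0.3 log and do the following:

1. Run coated rods in the dark alongside lit ones, using the same inoculum and mixing, with three rods per condition. Sample at 0, 30, 60 and 120 minutes. The difference between lit and dark coated rods is your light-dependent reduction.
2. Find the missing cells. Rinse each rod gently, sonicate it in a bath for a few minutes in PBS with 0.05% Tween 80, vortex, and plate both the rinse and the extract. Check first that a plain suspension survives this treatment. Plenty of live cells from the uncoated rods would confirm adhesion.
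3. Add the suspended and recovered counts for each rod, so that you can distinguish killing from capture.

If the dark coated rods lose only about 0.1 log, you have about 1.0 log of photoactivity and nothing to fix. If they lose about 0.8 log and you recover those cells alive, the small effect in suspension is real. In that case, the likely reason is dye sitting in pits that uric acid can enter but bacteria cannot, since singlet oxygen travels only a couple of hundred nanometres in water. Try smooth or finely abraded acrylic, matching the coated area and illumination to the glass.

Should the missing cells not turn up alive, test water from soaked uncoated rods for toxic residues, and wash the rods more thoroughly after blasting.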